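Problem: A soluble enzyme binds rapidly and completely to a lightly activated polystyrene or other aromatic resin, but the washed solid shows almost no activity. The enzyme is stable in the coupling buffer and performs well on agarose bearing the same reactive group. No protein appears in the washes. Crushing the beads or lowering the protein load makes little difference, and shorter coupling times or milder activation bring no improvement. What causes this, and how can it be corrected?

The likeliest cause is that the enzyme adsorbs to the hydrophobic aromatic surface and unfolds there. Rapid, complete binding despite light activation suggests that adsorption precedes any covalent reaction. Success on agarose clears the coupling chemistry, while the crushing and loading results argue against diffusion limits and crowding. Light activation limits distortion on an inert support like agarose, but here it can make matters worse by leaving more backbone exposed.

Confirm this by offering the enzyme to unactivated or fully quenched resin. If it still binds and loses activity, the matrix is responsible. Also incubate product with bare resin, since adsorption of substrate or product can mimic inactivation.

The most reliable correction is a hydrophilic support, either the agarose that already works or a hydrophilic methacrylate if you need rigidity. If the aromatic resin must stay, cover it with dextran, PEG or crosslinked polyethyleneimine and couple the enzyme to that layer. A short spacer alone leaves the surface exposed. A much higher density of polar reactive groups may also mask it. This is less certain, so compare light and heavy activation at equal protein load and contact time.

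For a cheaper first attempt, pretreat with 1 to 5 mg/mL BSA, wash, and attach the enzyme to the albumin using glutaraldehyde. Couple at low ionic strength, around 10 to 25 mM, because high salt promotes hydrophobic adsorption. You can try 10 to 20% glycerol as a stabiliser, though it is unlikely to make up for an exposed surface. Judge each change by recovered activity, as slower binding may well be a good sign. Enzyme already unfolded on the resin is unlikely to be recoverable.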